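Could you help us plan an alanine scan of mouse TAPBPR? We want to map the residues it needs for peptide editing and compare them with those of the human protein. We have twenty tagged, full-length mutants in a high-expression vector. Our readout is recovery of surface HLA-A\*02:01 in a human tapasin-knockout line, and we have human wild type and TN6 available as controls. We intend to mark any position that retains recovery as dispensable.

Reclone before you scan, or you may mark essential residues as dispensable. Human TN6 cannot engage folded MHC-I, but with its own membrane segment and tail it still restores HLA-A\*02:01, probably through chaperoning of nascent chains. Your alanine mutants could do likewise.

1. Put the mouse luminal domains and both human controls on the HLA-G transmembrane domain. This lets TAPBPR travel to the surface and makes rescue by the human protein sensitive to TN6.
2. Pilot the controls with both anchors. Calculate (mutant − vector)/(wild type − vector), using the matching wild type. Expect TN6 to be high with the native anchor and around zero with the new one. Stop if chimeric TN6 still rescues.
3. Do not assume that this contrast transfers to mouse TAPBPR. Check mouse wild type and a TN6-equivalent mutant in the same way.
4. Scan the chimeras, measuring total and surface TAPBPR so that you can recognize expression or trafficking failures.
5. Confirm important positions with purified ectodomains in a fluorescence polarization exchange assay, because failed rescue alone does not prove lost activity.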